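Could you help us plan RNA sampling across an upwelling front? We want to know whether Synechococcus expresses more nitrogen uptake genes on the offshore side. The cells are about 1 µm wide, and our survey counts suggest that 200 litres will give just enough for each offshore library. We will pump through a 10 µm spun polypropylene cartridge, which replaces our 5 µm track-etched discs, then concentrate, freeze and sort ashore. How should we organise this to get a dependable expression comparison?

The spun cartridge is what catches my eye, because your offshore libraries have no cells to spare. Although its rating is double that of your discs, it replaces open holes with a thick bed of fibres that can capture very small cells. Even 20 µm cartridges, including pleated ones, can leave you with only around 60% of what you pumped. Settle this before anything else.

First, get a few 35 µm pleated polypropylene cartridges. These can return nine-tenths or more of the cells, much like your discs. Experience covers few products and only one strain, so hold off on the cruise order.

Second, dilute cultured Synechococcus in seawater medium and send it through your assembled system at the flow you will use aboard. Do replicate runs of each cartridge, with the discs as your benchmark.

Third, count the feed and concentrate by flow cytometry. Multiply each concentration by its volume, and divide the concentrate total by the feed total to get recovery.

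Fourth, divide each cartridge's recovery by that of the discs, which separates its losses from the concentrator's. Choose one that scores about one, moving coarser if none does.

Fifth, repeat with 200 litres of real seawater, since retention may shift as debris collects. Use that recovery to recheck your offshore volume.

Sixth, at sea, put a bubble trap ahead of a 0.2 µm hollow-fibre concentrator, and flash-freeze within about 20 minutes of starting the pump.

Seventh, remove the extra plankton that the coarse cartridge admits by sorting rapidly into tubes on dry ice. This should disturb expression very little.

Finally, compare processed cells with an unprocessed control. Handling may shift roughly a tenth of genes more than twofold, with chaperone transcripts rising and photosynthesis and nitrogen transcripts falling. Because that touches your question directly, keep the timing identical on both sides of the front.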